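An analyst would expect a stored metabolite only to dwindle. I read, though, that NAD+ can climb in frozen water extracts of blood spots, probably because enzymes outlast the drying and make it from related compounds.

I also read that thawed human brain consumes itself during a warm soak in Golgi-Cox stain, leaving few neurons to see. My note on both is that taking a specimen doesn't switch off its chemistry.

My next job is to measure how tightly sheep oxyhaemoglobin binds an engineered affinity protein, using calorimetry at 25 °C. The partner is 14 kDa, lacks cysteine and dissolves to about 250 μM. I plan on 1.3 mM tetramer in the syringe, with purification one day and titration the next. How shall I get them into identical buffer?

My specimen will have a whole night for its own chemistry. No enzyme is needed, since oxyhaemoglobin gives off superoxide unaided. Millimolar human oxyhaemoglobin can stop binding after a night's dialysis in plain cold buffer, probably through oxidised surface residues. If sheep behaves similarly, I'd mistake a good binder for a failure.

Titrating partner into dilute, freshly gel-filtered haemoglobin would avoid the wait, but needs 600–800 μM partner, which I can't reach. So I'll dialyse both at 4 °C in phosphate-buffered saline with fresh 1 mM β-mercaptoethanol, put 150 μM partner in the cell, and blank against dialysate. A portion dialysed without reductant should tell me whether sheep haemoglobin needs the protection.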